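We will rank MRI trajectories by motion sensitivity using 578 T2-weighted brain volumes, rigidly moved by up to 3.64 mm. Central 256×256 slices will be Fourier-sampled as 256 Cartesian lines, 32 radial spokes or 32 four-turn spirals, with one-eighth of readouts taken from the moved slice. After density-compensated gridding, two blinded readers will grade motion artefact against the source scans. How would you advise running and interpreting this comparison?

Let's follow one slice into k-space and see what gets left behind before anything moves. With 256 Cartesian lines, we keep everything. With 32 four-turn spirals, we get 128 crossings between centre and edge, which just meets Nyquist if the turns are evenly spaced and finely sampled. Radial sampling needs about π/2 × 256, or 402, full spokes. With 32, we are undersampled more than twelvefold at the edge.

Now we grid. Density compensation reweights the samples we have but cannot restore missing ones, so the radial image comes out heavily streaked with no motion at all. Our readers compare it with a clean source, and because radial motion also produces streaks, they cannot separate the causes. Could that background be small enough to ignore? It is unlikely to be, since we are displacing only four spokes by a few millimetres while omitting over 90% of those required. Undersampling should dominate the radial grade.

We should also follow the moved eighth of the data. Every spoke and spiral samples the centre, whereas Cartesian lines may hit or miss it. Corrupting central lines gives strong ghosting and corrupting outer lines gives mild ringing, so that choice could change the ranking too. We need realistic acquisition orders with motion timing varied across the scan.

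As planned, then, we will probably rank radial worst and wrongly blame motion. We should use about 402 or more spokes, say 408 with 51 moved, confirm that the spiral reconstructs cleanly, and apply matched motion over the same fraction of each acquisition. We should then grade each image against its own trajectory's motion-free reconstruction, mixing in motion-free images to establish baseline scores. If we must keep 32 spokes, we can report the added degradation for those particular protocols, but streaks may mask motion, so that would not be a general ranking of trajectories.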